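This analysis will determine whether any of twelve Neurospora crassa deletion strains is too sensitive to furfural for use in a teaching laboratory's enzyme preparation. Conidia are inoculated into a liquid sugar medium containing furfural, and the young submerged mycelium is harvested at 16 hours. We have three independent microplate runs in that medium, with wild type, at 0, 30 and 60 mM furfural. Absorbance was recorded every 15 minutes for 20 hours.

The natural first choice is to compare strains by their absorbance curves, and we will do so. That choice can mislead when the question includes sustained hyphal growth, because a deletion may look normal in wells while extending poorly on furfural agar. Here the material is harvested from liquid at 16 hours. The readings cover the whole period of interest in the intended medium, so an agar screen would not change the decision.

We will subtract matched blanks and starting absorbance from each curve. Lag delay will be the time to detectable growth with furfural minus the time without it. Inhibition will be 1 − (treated absorbance / untreated absorbance), evaluated at harvest time. We will report these separately at both doses, since area under the curve would blend a late start with poor growth.

Cutoffs will come from variation among wild-type replicates. A strain that reproducibly exceeds either cutoff at either dose will be classed as sensitive. The others will be accepted as sufficiently tolerant for this preparation.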